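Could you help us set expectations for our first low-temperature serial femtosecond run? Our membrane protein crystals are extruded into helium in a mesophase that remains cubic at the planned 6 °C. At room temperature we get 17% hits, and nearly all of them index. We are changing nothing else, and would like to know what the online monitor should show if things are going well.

The usual forecast takes stream thickness from the nozzle bore, which overlooks how cold lipid flows. Once stiffened, it can widen and bunch up under the pulses rather than break away, lengthening the beam path. Hits may roughly double. Overlapping crystals then reduce the percentage indexed, although total indexed frames still increase.

Film both temperatures during exposure, average dozens of diameters, and calculate the cold-to-warm ratio r. Forecast hits as 1 − (1 − 0.17)^r. This rests on sparse evidence, so verify it with a few minutes of data, judging success by indexed frames per shot.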